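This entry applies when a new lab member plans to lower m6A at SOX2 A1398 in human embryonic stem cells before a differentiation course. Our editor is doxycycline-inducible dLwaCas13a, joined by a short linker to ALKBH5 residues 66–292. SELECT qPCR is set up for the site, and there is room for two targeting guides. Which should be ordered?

1. Make both spacers cover A1398. Although ALKBH5 prefers single-stranded RNA, covering guides work here where adjacent ones can fail.
2. Start with 28 nt complementary to −14 through +13, with A1398 at 0. Shift the second a few bases, because the best position is unknown.
3. Induce for 48 hours and normalise SELECT product to SOX2 abundance. More product means less methylation.
4. Include uninduced, non-targeting and inactive H204A controls, since true removal requires catalysis.
5. Keep the covering guide with the largest rise beyond those controls.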